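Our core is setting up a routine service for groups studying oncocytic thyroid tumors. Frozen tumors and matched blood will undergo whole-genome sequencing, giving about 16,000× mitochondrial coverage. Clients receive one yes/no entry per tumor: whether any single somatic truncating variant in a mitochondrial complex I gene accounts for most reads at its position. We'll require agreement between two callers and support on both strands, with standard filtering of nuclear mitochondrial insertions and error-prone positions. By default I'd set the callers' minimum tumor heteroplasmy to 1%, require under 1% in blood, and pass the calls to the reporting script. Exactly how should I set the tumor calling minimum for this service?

Your entry turns on whether a truncating variant exceeds 50% of the reads at its position, so the calling minimum matters only if it can move a tumor across that line. At 16,000×, a 1% call represents about 160 reads, while a yes requires more than 8,000. Sampling error near 50% is only about 0.4 percentage points.

Sequencing errors, trace contamination and residual nuclear mitochondrial insertions can all produce calls near 1%, but those fail the majority test in the reporting step. Nuclear copies sequenced at ordinary genome depth cannot plausibly supply thousands of reads, and your filters, two callers and strand requirement further limit artefacts. Because the criterion concerns a single variant, several small calls cannot add up to a yes.

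A no could reflect normal tissue diluting a variant that dominates the tumor cells. However, you have defined the result in terms of reads, and no calling minimum would change that fraction. Frameshifts in short homopolymers are important in these tumors, but the usual masks chiefly cover troublesome tracts outside the complex I genes, and a majority frameshift stands far above slippage noise. Background in blood at such short runs should ordinarily be below 1%, while a variant truly present above that level is reasonably excluded from a somatic report.

Raising the minimum would therefore only shorten an intermediate list, and pushing it right up to 50% could lose borderline variants when the callers estimate their fractions slightly differently. Any setting comfortably below half should give clients the same entries.

The low threshold poses negligible risk to this report. Keep the tumor minimum at 1% and run the pipeline as you planned.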